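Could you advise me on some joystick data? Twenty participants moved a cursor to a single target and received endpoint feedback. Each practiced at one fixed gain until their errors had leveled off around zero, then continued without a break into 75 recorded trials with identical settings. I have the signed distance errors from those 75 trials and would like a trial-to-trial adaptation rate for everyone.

Use all 75 trials in the standard regression. A full series becomes misleading when it includes the period of learning an unfamiliar gain, because the big errors in one direction pull the rate downward. Your participants reached a plateau before recording started and carried straight on under the same conditions, so that period is already outside your data. Searching for a later starting point is unnecessary.

For each participant, plot the errors as an ordinary quality check, then calculate the 74 differences between successive errors. Fit e[t+1] − e[t] = b0 + b1·e[t], preferably with robust bisquare weighting to limit the effect of stray movements. The adaptation rate is −b1. Give its 95% confidence interval and note that trials 1 to 75 were included.

When interpreting it, remember that this quantity is roughly one minus the lag-one autocorrelation. Purely independent errors produce about one without any correction. Recompute it on many random reorderings of each person's errors to obtain a reference, and describe it as an index rather than a percentage corrected.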